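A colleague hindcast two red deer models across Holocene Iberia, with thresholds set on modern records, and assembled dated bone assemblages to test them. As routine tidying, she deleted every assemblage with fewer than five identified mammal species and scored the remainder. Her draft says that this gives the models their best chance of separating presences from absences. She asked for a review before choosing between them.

The deletion may do the opposite. Rich assemblages, including those without deer, can lie mostly in predicted-suitable areas, so filtering removes easy true negatives. Specificity, the true skill statistic and AUC can drop even as sensitivity and precision rise. Evidence is limited, so she should check whether rich deer-free assemblages are predicted suitable more often than poor ones. If so, filtering costs specificity. She should restore everything, score minimums of one through five species, report counts and prevalence, and use the series to see whether the same model wins throughout.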